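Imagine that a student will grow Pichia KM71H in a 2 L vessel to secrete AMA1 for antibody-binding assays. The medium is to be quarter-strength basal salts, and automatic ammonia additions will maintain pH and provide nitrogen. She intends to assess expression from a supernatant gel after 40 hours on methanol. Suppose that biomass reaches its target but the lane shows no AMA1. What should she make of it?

Question 1. Would the empty lane show that little AMA1 was made?

It would not. AMA1 secreted under these conditions can undergo sudden proteolysis that removes all of it from the broth. Protein that was made and destroyed leaves the same final picture as protein that was never made, so she could end up discarding a good strain.

Question 2. How can she tell the two apart?

She should run an unsupplemented pilot, withdrawing samples every few hours for a reducing gel and an ammonium assay. The decisive sign of degradation is a band that is present at earlier times and missing later. The assay helps with the cause. One possibility is that ammonium becomes scarce even with pH control, and starving cells release proteases. Exhaustion before the band goes would favor that idea, but an ample supply at the time would point to something different.

Question 3. What should she do if the band comes and goes?

She should first try 5 g/L ammonium chloride in the initial medium, in parallel with a plain culture and one given equimolar sodium chloride (5.5 g/L). Unless the plain culture loses its product again, she cannot claim a rescue. If it does, survival with ammonium chloride alone implicates ammonium, survival with either salt suggests a general salt effect, and survival with neither suggests a different cause.

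To make her antigen, she can turn to a process known to carry AMA1 through to harvest, although about half of the purified material is clipped. Its ammonium chloride is a likely but unconfirmed reason for that success, so she should adopt every part before varying any. That means roughly one-fifth salts containing 5 g/L ammonium chloride, EDTA, and less copper and cobalt, run at pH 6 and 30°C. She should induce at an OD600 of 220 to 240, give 4 to 6 hours for adaptation, and harvest after a further 12 to 16 hours at around 0.07% v/v methanol.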